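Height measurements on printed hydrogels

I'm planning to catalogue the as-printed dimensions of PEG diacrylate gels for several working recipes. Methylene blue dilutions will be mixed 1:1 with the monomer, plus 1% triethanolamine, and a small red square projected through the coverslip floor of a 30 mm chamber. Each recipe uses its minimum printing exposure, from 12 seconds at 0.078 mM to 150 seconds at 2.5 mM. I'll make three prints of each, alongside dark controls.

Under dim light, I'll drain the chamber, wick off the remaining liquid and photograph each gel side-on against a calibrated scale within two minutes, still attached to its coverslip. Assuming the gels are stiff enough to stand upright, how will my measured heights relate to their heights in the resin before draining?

Red light excites methylene blue, which reacts with triethanolamine to start polymerisation, building a crosslinked gel upward from the coverslip. That network holds its water when the surrounding liquid is drained. Two minutes of evaporation should remove only several micrometres or so, and dim light adds negligible curing.

Exposure does vary along with dye concentration, which would matter if you were attributing height differences to dye alone. Here, exposure is part of each recipe, and each gel is the same object before and after draining. Your measured heights should therefore closely match the heights in the resin, and you can catalogue them as the as-printed dimensions.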